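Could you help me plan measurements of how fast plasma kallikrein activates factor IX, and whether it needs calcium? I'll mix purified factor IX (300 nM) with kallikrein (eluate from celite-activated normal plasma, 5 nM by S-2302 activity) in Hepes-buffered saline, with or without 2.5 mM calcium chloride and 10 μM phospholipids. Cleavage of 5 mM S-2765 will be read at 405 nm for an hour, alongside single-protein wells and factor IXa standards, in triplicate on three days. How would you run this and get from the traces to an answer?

The detail that matters is the celite eluate. Celite collects the contact factors together, so your kallikrein is likely to carry factor XIa, a much better activator of factor IX. Standardising with S-2302 won't reveal it.

A trace would be enough. At 1% of your kallikrein, or 50 pM, factor XIa turning over several times a minute would make roughly 10 to 30 nM factor IXa in an hour. That reaction is strongly stimulated by calcium, so it could distort both the rate and the calcium dependence. Your single-protein wells would miss it, because the product appears only when eluate and factor IX meet.

I would use kallikrein made from recombinant or factor XI-free prekallikrein, with the activating factor XIIa removed or inhibited. If you must use the eluate, add an antibody that blocks factor IX activation by XIa, and check it against an XIa spike. Either way, a selective kallikrein inhibitor such as lanadelumab should abolish activation.

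I would also separate activation from detection. Factor IXa cleaves S-2765 poorly, while kallikrein cleaves it appreciably, and 5 mM substrate would compete with factor IX for the enzyme. Incubate the proteins at 37 °C without substrate, testing buffer, calcium, phospholipid and both, with EDTA in the calcium-free arms. Take aliquots from 0 to 60 minutes into aprotinin. Assay them at a common final calcium concentration, preferably with a factor IXa substrate and ethylene glycol, alongside identically treated standards.

Subtract the single-protein slopes, convert to factor IXa concentration, and plot that against activation time. The initial slope divided by 5 nM gives apparent turnover at 300 nM factor IX. Confirm cleavage on a reducing gel, and compare calcium conditions using the three daily means. Only activity that survives excluding factor XIa can be assigned to kallikrein.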